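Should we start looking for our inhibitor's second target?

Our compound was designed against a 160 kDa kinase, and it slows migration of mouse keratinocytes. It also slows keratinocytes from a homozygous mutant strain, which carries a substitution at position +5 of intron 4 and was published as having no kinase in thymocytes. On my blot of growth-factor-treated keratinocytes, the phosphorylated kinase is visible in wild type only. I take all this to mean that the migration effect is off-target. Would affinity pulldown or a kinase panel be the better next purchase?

Most people would order the panel first, reasoning that a drug cannot act through a missing protein. But you have not shown that it is missing. A +5 substitution spares every coding exon and may allow some normal splicing, so a blank in thymocytes does not guarantee one in keratinocytes. The Atchoum allele of mouse GCN2 is a precedent: it was described as lacking protein in macrophages, yet its fibroblasts contain GCN2. Your blot shows only that phosphorylation was undetectable.

Assume that some kinase remains until you have done the following.

1. Obtain or make keratinocytes with a validated deletion of the kinase. This matters most, because both the blot and the drug test depend on it.

2. Choose a total antibody whose epitope would survive skipping of exon 4. If that skip is in frame, multiply the lost codons by 0.11 kDa. A loss of a few kilodaltons may be invisible at 160 kDa.

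3. Lyse wild-type, splice-mutant and deletion cells in denaturing buffer, with and without growth factor, and run all six samples together.

4. Probe duplicate membranes for total and phosphorylated kinase, since an antibody left from the first probing can obstruct the second.

5. Read the deletion lanes first. If they are empty and the other genotypes have the band, your mutant retains protein. If every genotype has it, suspect the antibody.

6. Estimate the remaining fraction as (mutant band / mutant loading signal) divided by (wild-type band / wild-type loading signal).

7. Repeat the migration assay in the deletion cells with vehicle and compound.

A residual band would not prove that the kinase is active, but it would undermine your present argument. If the compound still slows the deletion cells, you have good grounds to pay for a target search.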